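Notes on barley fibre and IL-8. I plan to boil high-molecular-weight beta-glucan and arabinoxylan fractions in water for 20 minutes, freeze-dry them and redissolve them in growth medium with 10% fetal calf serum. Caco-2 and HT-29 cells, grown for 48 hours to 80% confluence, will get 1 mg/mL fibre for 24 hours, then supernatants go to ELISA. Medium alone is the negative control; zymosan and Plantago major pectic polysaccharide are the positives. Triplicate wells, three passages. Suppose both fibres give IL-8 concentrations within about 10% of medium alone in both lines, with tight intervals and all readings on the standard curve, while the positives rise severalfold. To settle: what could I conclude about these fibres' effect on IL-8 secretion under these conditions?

Your ELISA measures the free IL-8 accumulated over 24 hours, which depends on both cell number and secretion per cell. An inactive fibre would leave it at the medium value, so the question is whether an active one could plausibly do the same.

The preparations might injure cells or slow their growth, hiding greater secretion from fewer cells. However, concealing a doubling would mean having about half as many secreting cells over the incubation. Cultures at 80% confluence have limited growth left to lose, and these neutral polysaccharides are unlikely to be toxic at 1 mg/mL, where their osmotic contribution is negligible. Damage and stimulation would also have to cancel almost exactly for both fibres in both lines, which is far-fetched.

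The fibres could also bind IL-8 or hinder its capture in the ELISA. But IL-8 is a basic protein that favours negatively charged polymers such as heparin, and your fibres carry little charge. Substantial interference would also pull basal readings below the control, unless the same unlikely cancellation occurred. Meanwhile, the positives show that the cells can respond, and readings on the standard curve exclude an assay floor or ceiling.

You can conclude that neither fibre, as prepared, appreciably changes basal IL-8 secretion by Caco-2 or HT-29 cells at 1 mg/mL over 24 hours, with any effect limited to roughly 10% or the bounds of your intervals. That is a sound negative result for these undifferentiated, otherwise unstimulated cultures.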